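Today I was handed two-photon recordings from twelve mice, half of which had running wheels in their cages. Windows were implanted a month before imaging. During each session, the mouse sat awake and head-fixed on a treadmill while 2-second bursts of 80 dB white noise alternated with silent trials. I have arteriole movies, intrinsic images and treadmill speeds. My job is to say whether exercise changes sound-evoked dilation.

My first thought with these measurements is whether a drug could have flattened the response. Chlorprothixene can nearly abolish arteriolar dilation while wide-field calcium looks healthy, and isoflurane above about 1.5% reportedly blunts it. For mice that had to be anaesthetised, I would want about 1% isoflurane alone. These mice were awake, though, and surgery was a month earlier. That concern does not apply, and I can analyse the recordings in the usual way.

1. I will hide the group labels and correct the movies for motion, discarding trials in which the vessel leaves the focal plane.
2. I will use the intrinsic images to locate responsive cortex, and separate arterioles from veins by their appearance and branching.
3. I will match vessels for size and depth across groups. Deeper segments tend to respond earlier, so uneven sampling could imitate a timing difference.
4. I will apply one rule for excluding running trials in both groups, since locomotion itself changes vessel diameter.
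5. I will measure width in each frame, align the traces to sound onset, and average the trials for each vessel.
6. I will take the baseline just before the sound and choose one peak window from the pooled traces, checking that diameter recovers between trials.
7. I will calculate 100 × (peak diameter − baseline diameter) / baseline diameter, and record baseline diameter, onset time and peak time.
8. I will run the silent trials through the same calculation. Reports on these responses and their drug sensitivity are mixed, so I want to see for myself that control dilation clearly exceeds background fluctuations.
9. I will average within each mouse and compare the six exercised mice with the six controls, giving the difference with a confidence interval.

If the controls pass that check, I will report the comparison as it stands. There is no reason to repeat anything under anaesthesia.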